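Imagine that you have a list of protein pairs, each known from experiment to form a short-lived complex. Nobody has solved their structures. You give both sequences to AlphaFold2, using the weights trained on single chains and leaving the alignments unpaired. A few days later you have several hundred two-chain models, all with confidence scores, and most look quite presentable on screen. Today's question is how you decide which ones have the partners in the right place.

The number I want you to rely on most is the energy across the interface. Think about what a failure looks like here. AlphaFold folds both proteins nicely and then often leaves them just grazing each other. Overall pLDDT rewards the folding, so it does little better than a coin toss. Energy probably succeeds because a grazing contact earns so little of it. What about pTM, or pLDDT at the interface? Both are useful, and about equally so, but they have more trouble telling a roughly right pose from a wrong one.

You start by relaxing all the models, or you will mostly be measuring clashes. Use Rosetta FastRelax, tether the backbone and side chains to where they began, and switch constraint ramping off. Let it use the input side chains and the extra rotamers from -ex1 and -ex2. Let it optimise hydrogens and flip histidine, asparagine and glutamine.

Now comes the decisive step. Ask InterfaceAnalyzer for the cross-interface binding energy, using REF15, and put the most negative at the top. Anything around minus sixteen Rosetta units or below is probably right.

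Next, get a second opinion. Take the residues within four ångströms of the other chain and average their pLDDT, writing zero if there are none. Above about 84 is encouraging, as is pTM above 0.8. You would like energy and confidence to agree, but lukewarm confidence is no reason to throw out a model with good energy.

Finally, check all this yourselves, because it has not worked equally well in every lab, and interface size and relaxation protocol move the cutoff. Use comparable solved complexes, find the thresholds with the greatest sensitivity plus specificity, and bootstrap whole complexes. Drop the models with no contacts and see whether energy still beats plain interface area.

Remember that we are sorting a pool of known binders. We have not established whether two proteins interact or which score best orders one pair's models. For obligate complexes and AlphaFold-Multimer, the advantage is untested.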